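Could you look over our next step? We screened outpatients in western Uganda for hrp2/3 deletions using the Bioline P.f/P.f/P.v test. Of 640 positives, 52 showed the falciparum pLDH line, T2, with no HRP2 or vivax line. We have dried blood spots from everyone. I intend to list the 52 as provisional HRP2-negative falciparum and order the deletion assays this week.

List those 52 as "malaria positive, species unresolved", without even a provisional falciparum label. Despite its name, T2 appears to react with most P. malariae and P. ovale infections while the other test lines stay blank, which mimics a deletion.

Run PCR for falciparum, vivax, malariae and ovale first, then order deletion assays only for confirmed falciparum. Meanwhile, keep all 52 in overall positivity and outside your falciparum total. Treatment should still be prompt and cover falciparum.

Findings differ among laboratories, so check the cross-reaction by tabulating your own line patterns against PCR species.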